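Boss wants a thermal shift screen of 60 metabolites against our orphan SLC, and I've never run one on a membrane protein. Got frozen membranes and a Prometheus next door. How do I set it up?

Purify the transporter first, because the Prometheus reads intrinsic fluorescence and would see every protein in your membranes. Assuming it is tagged and contains tryptophans, solubilise in 1% DDM with 0.1% CHS for an hour at 4 °C, ultracentrifuge, and affinity purify. Finish with size exclusion in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.03% DDM with 0.003% CHS. Half a milligram to a milligram should cover the screen and follow-up.

Run a pilot at 0.2 to 0.5 mg/ml, using 10 µl per capillary and heating from 20 to 95 °C at 1 °C per minute. You want a clear transition in the 350/330 nm ratio, with replicates within about 0.5 °C. If the ratio is flat, inspect each wavelength separately, and if the protein is unstable, try LMNG.

Screen at 1 mM, or 5 mM for soluble compounds, since transporter substrates often bind weakly. Neutralise the stocks and raise HEPES to 50 mM, because pH changes readily produce false hits. Keep sodium present in case binding depends on it. Incubate for 20 minutes, spin, and run duplicates with several solvent-matched controls per run, keeping DMSO at 1% or less. That is three or four runs on a 48-capillary instrument. Include protein-free blanks for aromatic compounds, which can fluoresce or absorb.

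Follow up shifts above about 1 °C and three times the control standard deviation with a concentration series, a close analogue and an unrelated membrane protein. Hits suggest binding, so confirm transport with an uptake assay, and remember that real substrates sometimes give no shift.

If you can't purify enough, heat aliquots of solubilised membranes with each compound for ten minutes, a few degrees above the apparent melting temperature. Then spin and measure surviving protein by western blot, or by fluorescence size exclusion if it carries GFP.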